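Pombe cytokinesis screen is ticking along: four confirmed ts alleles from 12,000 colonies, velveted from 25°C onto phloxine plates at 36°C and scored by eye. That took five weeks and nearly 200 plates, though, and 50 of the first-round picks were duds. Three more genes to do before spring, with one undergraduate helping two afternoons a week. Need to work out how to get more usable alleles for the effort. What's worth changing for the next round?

My best gain is probably a richer library, since one allele per 3,000 colonies makes everything downstream expensive. In order, I'll change these things.

1. I'll target each gene by error-prone PCR with a linked marker, if I'm not already, and check 20 transformants for correct integration. Sequencing ten will show whether I'm near two or three amino acid changes per clone. If most are wild type, I'll use less template or add 0.05 to 0.15 mM manganese.
2. I'll replica lightly onto phloxine at both 25°C and 36°C, using prewarmed plates in short stacks. Comparing the pair at 24 and 48 hours should expose poor transfers and generally sick colonies.
3. I'll inspect dark pink colonies under the microscope before picking, looking for swollen, branched or multiseptate cells, with an existing allele as a control.
4. I'll retest picks in grids, saving streaking, linkage checks and sequencing for repeat performers.

The undergraduate can replica on one afternoon and score two days later. I'll pilot about 2,000 colonies per gene at 200 to 300 per plate, stagger the genes, and stop at three good alleles each. For any gene that stays barren after scaling up, I'll try ts substitutions known from orthologs, or mutate predicted buried hydrophobic residues.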